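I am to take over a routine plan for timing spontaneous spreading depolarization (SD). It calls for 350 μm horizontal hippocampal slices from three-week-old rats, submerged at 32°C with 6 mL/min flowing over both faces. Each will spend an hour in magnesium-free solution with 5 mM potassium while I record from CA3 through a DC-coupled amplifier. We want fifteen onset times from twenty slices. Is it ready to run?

The usual fear is that filtering will erase the slow potential shift, but the amplifier is DC-coupled, so I can drop that.

I am less easy about fifteen from twenty. That assumes a rate for something I won't be triggering. Such rates belong to a whole preparation, and the same provocation can push one tissue over a threshold while leaving another short of it. Which preparation does this yield fit?

It fits mice, whose slices give SD about 80% of the time with two-sided flow, though only about 20% with flow on top. Submerged rat slices give little or none. About three quarters produce seizure-like events instead, and neither youth nor flow underneath closes the gap. Perhaps a mouse slice holds more circuitry at the same thickness, but that is unproven. As written, the plan would probably leave me with plenty of bursts and no onset times, and I might waste days remaking perfectly good solutions.

So it isn't ready, because species and chamber largely decide whether this solution gives SD. I'll order mice and keep the two-sided flow, the temperature and the CA3 electrode. I'll keep the full hour too, since first events take about 35 minutes. Both kinds of event begin with similar bursts, so I'll identify SD by a shift of around −3 mV and a slowly travelling rise in light transmission. If the project must use rats, I'll move it to a true interface chamber.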